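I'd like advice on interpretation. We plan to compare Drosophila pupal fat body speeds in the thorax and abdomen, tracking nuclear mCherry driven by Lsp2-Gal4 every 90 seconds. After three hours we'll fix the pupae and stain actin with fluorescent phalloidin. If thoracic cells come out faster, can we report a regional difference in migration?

Pairing a stain for the motile machinery with a speed measurement raises a fair question, since binding to a structure can change how it works. Live reporters do this in your cells. Utrophin-GFP slows them, and GMA-GFP alters speed without Utrophin's visible abnormalities, so good pictures and previous use are no guarantee. For live actin imaging you would choose LifeAct-GFP, which doesn't significantly change speed.

But the probe must be present while the cells are moving. Phalloidin does stabilise actin, yet yours arrives after fixation and cannot affect tracks already recorded. Your speeds come from nuclei, independently of actin labelling.

Yes, you can report that difference. Go ahead with the stain, keep tracks lasting at least 90 minutes, and divide path length by duration. Average each region within each pupa, and compare regions using pupae as replicates.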